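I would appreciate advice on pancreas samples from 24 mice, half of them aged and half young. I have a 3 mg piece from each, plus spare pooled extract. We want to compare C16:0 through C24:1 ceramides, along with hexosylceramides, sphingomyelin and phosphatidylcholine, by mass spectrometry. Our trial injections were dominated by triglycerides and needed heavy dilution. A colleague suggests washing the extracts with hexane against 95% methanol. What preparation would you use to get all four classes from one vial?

Keep the hexane, but lower the water in the methanol to 2%. That choice matters most for your ceramides, which are much less firmly held in methanol than your other three classes.

Taking anhydrous methanol as the reference, a single 2:1 partition loses around a quarter of the ceramide signal at 2% water and more than half at 5%. There is no evident chain-length trend, so C16:0 is no safer than C24:1. Omitting water lets noticeable fat through, whereas 2% already removes most triglycerides and cholesteryl esters.

1. Spike each piece before extraction with a standard for every class, including a deuterated ceramide. This corrects for partition losses, though lost sensitivity stays lost.
2. Extract the lipids and dry them thoroughly.
3. Prepare one batch of methanol with 2% water by volume, starting from anhydrous solvent and measuring accurately.
4. Add 1 mL of it and 2 mL of hexane to each extract.
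5. Vortex for three 30-second bursts and spin for five minutes.
6. Save the top layer separately, and dry the bottom layer under nitrogen at 30°C.
7. Redissolve the residue and dilute it less than in your trial injections. Your ceramide peaks may well end up larger.

My loss estimates are approximate, and aged pancreas may be fattier, so test your spare pool before committing the samples. Run triplicates at 0%, 2% and 5% water and measure both layers. After correcting for dilution and response, divide the amount in methanol by the total in both layers. Make sure the standards divide as the native lipids do, and take the lowest water content with acceptable fat removal.

If you need more ceramide, re-extract the saved hexane with fresh methanol phase and recheck triglycerides. Avoid extra hexane washes, which should remove still more ceramide.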